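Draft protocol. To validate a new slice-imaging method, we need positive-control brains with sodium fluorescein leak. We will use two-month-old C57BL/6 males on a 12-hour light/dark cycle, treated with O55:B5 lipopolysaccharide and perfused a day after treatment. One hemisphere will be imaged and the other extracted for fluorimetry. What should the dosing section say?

Comments. A positive control invites a generous dose. When the stimulus also sickens the whole animal, however, enough to guarantee a signal may be more than it can survive.

One evening injection at 3 mg/kg may leave so little leak that a sound imaging method looks insensitive, while 5 mg/kg can kill your controls. A smaller dose, repeated, can give dependable leak with few if any deaths. The reason is unknown and success varies between laboratories, so verify it first.

1. Inject a few mice with 2 mg/kg intraperitoneally one hour after lights-off, under red light, and others with vehicle.
2. Repeat the next evening, monitoring weight and humane endpoints.
3. Give fluorescein 24 hours later, then collect serum and perfuse under anaesthesia after 45 minutes.
4. Adopt the regimen if the mice survive and their extracted hemispheres show clearly greater serum-corrected uptake than vehicle controls.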